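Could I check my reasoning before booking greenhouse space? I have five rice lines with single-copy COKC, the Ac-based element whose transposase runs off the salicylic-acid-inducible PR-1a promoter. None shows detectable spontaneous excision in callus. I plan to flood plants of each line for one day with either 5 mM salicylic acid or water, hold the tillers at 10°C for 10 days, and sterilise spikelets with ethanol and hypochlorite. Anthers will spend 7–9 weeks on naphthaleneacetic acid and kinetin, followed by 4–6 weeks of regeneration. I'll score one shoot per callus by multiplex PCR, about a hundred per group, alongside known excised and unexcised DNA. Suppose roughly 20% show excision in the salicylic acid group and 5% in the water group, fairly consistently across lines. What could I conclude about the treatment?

Your PCR responds to an empty donor site in the shoot's DNA, whenever and however it arose. Provided the excision product depends on primers within the construct, a microspore that never inherited the construct will give no product and cannot mimic excision. If the donors are hemizygous, calculate frequencies among construct carriers.

The main alternative is that the procedure itself activates the transposase. PR-1a is a defence promoter, and flooding, chilling, sterilisation and months of culture could all stimulate it, even though ordinary callus showed nothing. However, the water group experiences all of these. If salicylic acid did nothing, both groups should sit near 5%. Culture stress can explain that background, but not the additional 15 percentage points.

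I also considered whether an early excision in one donor could supply many positive anthers, so that a single event is counted repeatedly. One shoot per callus does not prevent this, so record the donor plant and panicle. But such sectors would give clusters in particular plants, and would have to fall repeatedly in the treated group to produce a consistent difference across five lines. That is unlikely.

Finally, salicylic acid could alter which microspores survive and regenerate. To explain your result without additional excision, it would have to favour already excised cells nearly fivefold over otherwise almost identical ones. Nothing in the culture conditions you describe offers that advantage.

You could conclude that salicylic acid pretreatment raises the frequency of regenerants with detectable excision, by roughly fourfold, consistent with induction of the PR-1a-driven transposase. The size of that ratio is loose because it rests on about five control positives. The result would not establish when excision occurred, or whether the element reinserted and is heritable, which would need flanking sequence or a Southern blot, and progeny testing. The design answers your treatment question, so I would book the space.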